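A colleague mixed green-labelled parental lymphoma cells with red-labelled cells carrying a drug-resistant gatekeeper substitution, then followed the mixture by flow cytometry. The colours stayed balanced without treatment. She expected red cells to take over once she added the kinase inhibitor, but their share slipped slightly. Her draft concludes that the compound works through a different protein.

A half-active kinase mutant can compete normally, apparently by leaning on another kinase. If the drug also blocks that backup, the expected advantage can disappear or reverse. She should measure phosphorylation of a separate substrate per amount of enzyme, without drug. She should then repeat the competition with a selective backup inhibitor, a backup-sparing target inhibitor that the mutant resists, and an unrelated drug. Red cells losing only under the original and backup inhibitors would suggest compensation, without proving on-target action. Evidence for this mechanism is limited, so she should check whether restoring full activity stops the loss.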